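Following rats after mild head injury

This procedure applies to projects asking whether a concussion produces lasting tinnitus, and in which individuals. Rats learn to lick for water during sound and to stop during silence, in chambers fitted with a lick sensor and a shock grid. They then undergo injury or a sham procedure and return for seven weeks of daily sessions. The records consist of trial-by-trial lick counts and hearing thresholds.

The essential rule is to continue the same limited shocks after injury. Without them, suppression fades and uninjured rats also score positive.

1. Shuffle about 200 sound trials across five frequency bands with 50 silent trials, each lasting eight seconds. Reward every third lick in sound and none in silence, so that only sound predicts water.
2. Find each rat's lowest one-second shock that interrupts spout contact, usually 0.25–0.75 mA. Leave the first two seconds of silence unpunished to allow time to stop.
3. Finish training with no more than half of silent licks shocked, up to two shocks per preceding band and ten per session. These limits reduce the chance of later training away the signal.
4. Calculate licks per silent trial for each preceding band, since pooling can dilute an effect. Discard lickless runs beginning with a sound trial, because idleness resembles suppression.
5. Take the upper limit of four stable baseline sessions as the cutoff, normally about one lick per trial.
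6. After injury, leave the current and schedule exactly as they were, including for shams. The cutoff applies only under the conditions that produced it, and tinnitus-like licking can persist despite this much punishment.
7. Record a lasting case when any band consistently exceeds the cutoff in weeks five through seven, because early positives may remit.
8. Confirm that shams remain within the cutoff, sound licking is steady, and positive and negative rats have similar hearing thresholds. These checks guard against drift, altered motivation, and hearing loss.
9. Test negatives three hours after intraperitoneal salicylate at 350 mg/kg, with a saline control, to show that they can respond. Silent licking should increase and settle within five days.

The procedure rests on noise-exposed male rats without independent confirmation of tinnitus. Pilot it for head injury, which may itself impair restraint, and remember that apparent recovery may be relearning.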